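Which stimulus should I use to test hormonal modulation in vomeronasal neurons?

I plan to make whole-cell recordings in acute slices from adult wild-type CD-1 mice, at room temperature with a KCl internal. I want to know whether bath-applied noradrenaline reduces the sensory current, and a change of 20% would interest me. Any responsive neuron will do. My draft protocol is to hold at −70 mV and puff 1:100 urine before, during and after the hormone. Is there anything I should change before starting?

Best answer: Try 10 nM 17β-estradiol 3,17-disulfate (E1050) on apical neurons before you settle on urine. In adult mice missing one or both copies of the type 3 InsP3 receptor gene, recorded under conditions like yours, 1:100 urine gives about 3 pA. A fifth of that is less than a picoampere. E1050 gives several hundred picoamperes in the apical cells that respond to it. I would expect an advantage in CD-1 mice too, but let a pilot tell you how large it is.

1. Keep the chloride high. A suitable internal is (in mM) 140 KCl, 1 EGTA, 10 Hepes, 2 Mg-ATP and 1 Na-GTP, at pH 7.1 and 290 mOsm.

2. Hold apical neurons at −70 mV and puff vehicle. Follow with about five focal E1050 pulses, starting with a length of 5 s and a spacing of 4 min.

3. Record the fraction of cells that respond, their amplitudes and any decline across pulses. Budget extra patching time, since you could find fewer responders than the roughly 40% that urine activates.

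4. Divide each cell's standard deviation across pulses by its mean to get the coefficient of variation (CV). For n independent pulses per condition without drift, the standard error of a small fractional reduction is about CV × √(2/n). You want that below about 0.07 for a 20% effect.

5. If the currents are big and steady, collect control, noradrenaline and washout responses in each neuron. Calculate 1 − I(hormone)/I(control) cell by cell, because amplitudes differ between neurons by hundreds of picoamperes. Confirm that the current returns after washing.

Should responders prove too rare or their currents fade, your next option is to average repeated urine pulses at −100 mV, where the current is about fivefold larger. Run the E1050 pilot first, and hold back the noradrenaline until the controls are repeatable.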